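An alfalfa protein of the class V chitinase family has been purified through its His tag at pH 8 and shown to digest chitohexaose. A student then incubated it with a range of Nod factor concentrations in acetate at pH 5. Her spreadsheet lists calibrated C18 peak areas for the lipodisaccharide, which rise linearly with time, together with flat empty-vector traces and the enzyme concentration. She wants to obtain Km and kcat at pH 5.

Peak areas report turnover only if the enzyme works under the chosen conditions. When a chitinase digests chitin but leaves Nod factor untouched, the result may be false, and fresh enzyme extracted at pH 7.5, mixed with glycerol and neutralised should be tried at pH 7. Here lipodisaccharide accumulates steadily, so the ordinary derivation applies to the existing data.

Each cleavage yields one acylated fragment. The slope of its concentration against time is therefore the rate, v. Keep only points below 25% conversion, so that substrate remains near its starting concentration, [S].

At steady state, the enzyme-substrate complex forms as quickly as it disappears. With total enzyme [E], this gives ([E] − [ES])[S] = Km[ES], which rearranges to [ES] = [E][S]/(Km + [S]). Since v = kcat[ES], it follows that v = Vmax[S]/(Km + [S]), where Vmax = kcat[E].

She should fit that curve to her slopes by nonlinear regression and divide Vmax by the molar enzyme concentration. Three independent purifications by her present procedure will show how much the constants vary between batches.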